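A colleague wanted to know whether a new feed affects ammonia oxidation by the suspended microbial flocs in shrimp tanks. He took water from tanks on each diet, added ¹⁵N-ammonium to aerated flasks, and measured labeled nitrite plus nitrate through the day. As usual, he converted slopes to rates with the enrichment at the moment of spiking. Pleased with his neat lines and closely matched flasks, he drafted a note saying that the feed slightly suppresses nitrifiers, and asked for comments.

**Review:** The conclusion is premature. Flocs break down feed into unlabeled ammonium while assimilating the spike, so ammonium's labeled share, F, declines during the assay. His calculation returns roughly the true rate multiplied by mean F over initial F. A feed that merely speeds this recycling could lower the result by 10–15%. Matching flasks all carry the same error, and even an exponential halving of F leaves r² near 0.99.

The essential repair is to follow F or obtain a rate that does not depend on it. I recommend doing both.

For each diet, he should prepare flasks with ¹⁵NH₄⁺ plus unlabeled nitrite, and companions with ¹⁵NO₂⁻ plus unlabeled ammonium, keeping the additions matched. At about four times, beginning at zero, he should determine how much nitrite and nitrate are present and the ¹⁵N fraction of each. Nitrate samples need sulfamic acid first, so that nitrite's label is not counted as nitrate. In the ammonium-labeled flasks, he should measure F each time and use its time average as the divisor.

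In the companions, let f be the average ¹⁵N fraction of nitrite during an interval Δt. He should first find nitrite oxidation as Δ[¹⁵NO₃⁻]/(f × Δt). Multiplying that by (1 − f) and adding Δ[¹⁴NO₂⁻]/Δt gives ammonia oxidation.

These equations allow no other nitrite sources or sinks. Flocs can shelter denitrifiers, so he must show that nitrate gains the ¹⁵N that nitrite loses. A large nitrite pool with slow oxidation could also make the test too insensitive. If the diets leave different ammonium levels, or those levels are subsaturating, he should additionally compare first-order constants, obtained by dividing rate by ammonium concentration.

He can then compare the feed effect across methods. Wider disagreement under one diet points to diet-dependent bias, and the suppression may disappear altogether. Until it survives a check, his note should give apparent rates and say that slower oxidation and faster label dilution cannot be told apart.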